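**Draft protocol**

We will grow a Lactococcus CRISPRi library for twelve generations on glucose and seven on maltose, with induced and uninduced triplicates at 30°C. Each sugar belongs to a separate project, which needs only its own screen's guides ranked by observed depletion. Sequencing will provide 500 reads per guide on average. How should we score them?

**Comments**

Unequal run lengths suggest the danger of assuming a proportion and letting an estimate absorb the error. Assuming equal shares of two viral reporter colours, for instance, undercounts founding genomes when the shares differ. In screens, depletion may not scale with generations, so division can manufacture differences between conditions.

That requires comparing scores across runs. Here each ranking stays within one screen, where every guide has the same divisor. Depletion may well be nonlinear, but dividing by twelve or seven cannot reorder either list. Ordinary scoring is right, with no alignment of doublings between screens.

1. Drop guides poorly covered in the uninduced samples.
2. Estimate induced versus uninduced log2 fold changes separately for each sugar.
3. Divide by generations if those units are wanted.
4. Sort each list, most negative first.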